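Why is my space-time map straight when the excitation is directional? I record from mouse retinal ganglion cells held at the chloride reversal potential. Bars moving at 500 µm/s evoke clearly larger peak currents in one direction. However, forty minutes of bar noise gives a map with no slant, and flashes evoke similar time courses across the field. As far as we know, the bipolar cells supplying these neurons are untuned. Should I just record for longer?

More recording is unlikely to help. A slant reveals a gradient in kinetics, but bipolar inputs can also differ in field size, orientation or surround. A wider field, for example, responds for longer to a passing bar even when its flash kinetics match its neighbors'. Such differences can rival a kinetic gradient, and your electrode pools them out of sight.

Switch to imaging glutamate release from individual terminals. Use independent 20 µm black or white bars across the preferred axis, refreshed every 20–200 ms according to pilot responses, and add other orientations. Average each terminal's responses by bar position in 20 ms bins. Read kinetics at the center, half-maximum width at the response peak, and surround properties from the flanks.

Now plot those against position. A size mechanism predicts fields that widen toward the side where preferred motion exits. An orientation mechanism predicts long axes turning from perpendicular to parallel. Surround gradients can go either way.

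These predictions come from models, and their prevalence in retina is unknown, so test whether your fitted terminals add up to the measured motion currents.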